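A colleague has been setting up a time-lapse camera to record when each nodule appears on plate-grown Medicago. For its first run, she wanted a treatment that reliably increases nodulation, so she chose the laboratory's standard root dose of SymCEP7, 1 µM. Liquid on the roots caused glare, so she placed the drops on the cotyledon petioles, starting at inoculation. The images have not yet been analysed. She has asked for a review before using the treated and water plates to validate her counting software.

Rerun the positive control at 10 nM, and expect the existing treated plates to show fewer and later nodules than water. Moving the drops changed the effective dose, probably by bypassing the endodermis that excludes most root-applied peptide. Through petioles, 10 pM to 10 nM is stimulatory, 100 nM has no detectable effect, and 1 µM is inhibitory. Accurate software could therefore look faulty.

Because the imaging setup may alter growing conditions, include water and every tenfold step from 1 pM to 1 µM, with roughly 24 seedlings each. Maintain a 10 µl drop by daily top-ups for five days, beginning on four-day-old plants and avoiding runoff. Keep the start at inoculation, as waiting a day risks losing the boost. Returning to root dosing would require 48 hours of pretreatment.

Check early frames and day 14 against manual counts. Compare doses individually with water using two-sided tests, because one fitted trend would conceal the change in direction. Repeat independently before adopting the control.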